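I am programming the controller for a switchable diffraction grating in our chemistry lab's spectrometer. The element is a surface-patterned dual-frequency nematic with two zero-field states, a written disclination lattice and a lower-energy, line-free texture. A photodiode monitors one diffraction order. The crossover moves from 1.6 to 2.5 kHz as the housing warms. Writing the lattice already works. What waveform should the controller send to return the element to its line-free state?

A written lattice can outlast vertical alignment and partly reform afterward, but strong director fluctuations near the crossover disrupt it. A plain low-frequency burst is therefore undependable.

Program a descending chirp from 7 to 1 kHz, covering your thermal drift, initially at 8 Vrms over tens of seconds. Dwell at 1 kHz until the element is largely vertical and clear, then disable the output. Reliable timings are not established, so calibrate the photodiode against microscopy of the relaxed element over repeated cold and warm cycles, lengthening the chirp if lattice remains.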